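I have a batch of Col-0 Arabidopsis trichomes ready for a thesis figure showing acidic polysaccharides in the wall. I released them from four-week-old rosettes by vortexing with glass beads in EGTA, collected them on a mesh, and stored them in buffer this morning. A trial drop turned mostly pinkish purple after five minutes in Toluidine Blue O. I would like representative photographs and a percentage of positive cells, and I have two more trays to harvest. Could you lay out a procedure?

Keep your five-minute stain. Short incubations mislead when Arabidopsis trichomes have been released by gentle stirring. Those cells need about an hour, probably because dye enters undamaged walls slowly, and their early paleness can be mistaken for pectin loss. Yours were vortexed with glass beads, and such trichomes take up the dye within minutes, as your trial drop did. The ordinary procedure fits.

1. Wash the trichomes into phosphate-buffered saline to remove leftover isolation solution.
2. Resuspend them just before sampling, since they settle. Transfer 20 µL with a cut pipette tip so that the branched cells pass through freely.
3. Add 20 µL of 0.02% (w/v) Toluidine Blue O in water, giving 0.01%. This is a customary starting strength, so keep the concentration from your trial if it differed and gave good contrast.
4. Incubate for five minutes. Stagger the tubes so that each is examined after the same interval.
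5. Rinse briefly if the surrounding dye obscures the walls, then mount in water or buffer.
6. Photograph under bright field with fixed illumination, exposure and white balance. Move across the slide in a preset pattern to avoid favoring attractive fields.
7. Record pinkish purple, faint and clear cells separately. Calculate the percentage positive as 100 times the pinkish purple count divided by the total count.
8. Harvest the other two trays with the same beads and vortex settings, and stain them identically. Report the percentage for each independent preparation, along with the number of cells scored.

In the legend, give the isolation method, dye concentration and staining time, and include a scale bar on the photographs. Describe the colored walls as positive for acidic polysaccharides, consistent with pectin. The percentage tells readers how many cells stained. It does not measure how much pectin each wall holds, which would take a chemical assay.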